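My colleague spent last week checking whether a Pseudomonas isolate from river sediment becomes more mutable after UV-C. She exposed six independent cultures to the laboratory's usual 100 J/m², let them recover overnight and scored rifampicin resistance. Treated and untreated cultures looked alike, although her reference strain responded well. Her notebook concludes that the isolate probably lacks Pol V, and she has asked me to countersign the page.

Repeat the exposure at much lower doses before concluding anything about Pol V. The usual dose may kill so many cells that induced mutants are lost, yet the survivors can still produce a dense culture by morning. Six replicates share that bias, and the reference strain may simply tolerate UV better.

I would split each mid-exponential culture across 0, 2, 5, 10, 20 and 100 J/m² at equal density and depth in one medium, treating Pol V-positive and Pol V-negative controls alike. She should measure survival straight from those suspensions, then count resistant and viable cells after a night's regrowth in darkness. For each dose, she should divide the median resistant-to-viable ratio by the untreated median and run a rank test with multiplicity correction. The best dose is poorly established, so a peak or heavy killing at 2 J/m² calls for smaller exposures.

For now, I can sign "inconclusive; lower doses not tested". Writing "not detected" requires low doses with good survival, and any claim about a polymerase needs genetic evidence.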